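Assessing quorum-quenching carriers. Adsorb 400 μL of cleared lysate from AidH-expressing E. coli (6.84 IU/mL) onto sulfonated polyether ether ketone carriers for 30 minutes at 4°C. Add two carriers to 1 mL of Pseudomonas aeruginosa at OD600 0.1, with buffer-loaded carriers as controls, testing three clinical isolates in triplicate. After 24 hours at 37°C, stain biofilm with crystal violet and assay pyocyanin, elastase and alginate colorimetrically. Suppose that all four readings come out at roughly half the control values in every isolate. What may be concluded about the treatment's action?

Four readings falling together raise the question of whether the treated wells simply contain fewer bacteria. For that to explain your result, the loaded carriers would have to roughly halve the population, or delay it substantially, in all three isolates. AidH hydrolyses acyl-homoserine lactones, which P. aeruginosa does not need for growth in ordinary rich medium, and it has no evident means of killing cells. The carriers bring only a small amount of adsorbed material into a dense inoculum that has 24 hours to reach stationary phase. Any acidity or toxicity from the sulfonated polymer is shared by the controls. A twofold growth deficit is therefore unlikely, unless your lysis buffer contains something antibacterial that the control buffer lacks.

The other difference between the arms is the E. coli protein adsorbed alongside AidH. A protein coat could alter attachment to the carrier and move the crystal violet reading somewhat. It would be much less likely to halve pyocyanin, elastase and alginate in the surrounding culture as well. By contrast, destroying the Las and Rhl signals should directly reduce elastase and pyocyanin, with less direct effects on biofilm and matrix. Partial suppression is also what you would expect from an immobilised enzyme competing with continuous signal production.

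You can conclude that the AidH-loaded carriers reduce biofilm and these virulence products by about half in the three isolates, and that quorum quenching is the likeliest explanation. I would describe the action as consistent with lactonase-mediated signal degradation, since the signals themselves were not measured. An endpoint viable count would let you state explicitly that growth is unaffected, and carriers loaded with inactive-AidH lysate would tie the effect to catalysis, but I would expect both to support this reading.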